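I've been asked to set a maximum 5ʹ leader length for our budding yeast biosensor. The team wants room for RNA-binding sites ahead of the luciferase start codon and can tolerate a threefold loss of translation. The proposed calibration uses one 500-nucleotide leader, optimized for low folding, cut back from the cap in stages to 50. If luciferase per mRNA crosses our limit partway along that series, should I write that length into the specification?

Most people would plot the truncations and read off the crossing point. But in budding yeast reporters, going from 50 to 500 unstructured nucleotides costs about eightfold with one design and about twofold with another. Our threefold allowance lies between them. Those sizes aren't established beyond one reporter and strain background, but if our sensor behaves similarly, I could rule out lengths that we can afford.

First, I need to replace the truncations. Excluding known repressive cytosine-rich motifs and fixing the cap end together give the smaller loss. I'll minimize predicted pairing while forbidding those motifs and upstream start codons, junctions included. Every leader gets the same first 50 nucleotides and grows at its 3ʹ end in steps of 50 up to 500, with the immediate start codon context unchanged. I'll recheck folding at each length within the whole mRNA.

Next, I'll tabulate motif counts and base composition against length. Adenine-rich tracts go in the table too, because they can mildly enhance translation and might hide a cost.

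Then I need one extra construct, an independently designed, motif-free 500-nucleotide leader sharing only the first 50 nucleotides and start codon context. I'll compare its luciferase per mRNA with that of my longest leader.

If they disagree, sequence contributes, and I'll redesign and compare again. Should the weaker one contain more cytosine, my first attempt will be to forbid adjacent cytosines, an unproven measure that could also enrich adenine. I won't blame particular motifs without mutating those alone.

If they agree, length is a more credible explanation. I'll look for shared biases, such as adenine richness, and vary those at constant length before accepting it.

I'll set the specification from the curve that passes these checks, allowing the full 500 nucleotides if the loss stays under threefold.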